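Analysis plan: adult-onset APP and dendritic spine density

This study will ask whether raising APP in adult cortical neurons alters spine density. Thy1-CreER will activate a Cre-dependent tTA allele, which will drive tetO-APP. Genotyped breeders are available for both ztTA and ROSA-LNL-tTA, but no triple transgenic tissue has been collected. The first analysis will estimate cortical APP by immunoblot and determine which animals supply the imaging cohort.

ROSA-LNL-tTA will be the default, with an expected total APP of two to three times endogenous. Our planning value for ztTA is the endogenous level. Its CAG promoter and reporter efficiency will not enter the prediction, because it can yield no detectable transgene with neuronal CreER and this responder. As support for that expectation is limited and could be colony-specific, we will pilot both lines.

Groups of about four will comprise nontransgenic, responder-only and converter-plus-responder mice, plus heterozygous triples with and without tamoxifen. We will induce at eight weeks with a regimen checked for tolerability and harvest two weeks later.

The first outcome will be the presence or absence of human APP by 6E10, verified against a positive lysate. The second will be the Y188 APP/GAPDH ratio divided by its nontransgenic mean, with standards from 0.5 to 4 times endogenous. Untreated triples will define leak.

An absent human band with a fold value near 1 will count as failed expression and prompt excision and tTA transcript assays. Breeding for imaging will begin only after expression is confirmed.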